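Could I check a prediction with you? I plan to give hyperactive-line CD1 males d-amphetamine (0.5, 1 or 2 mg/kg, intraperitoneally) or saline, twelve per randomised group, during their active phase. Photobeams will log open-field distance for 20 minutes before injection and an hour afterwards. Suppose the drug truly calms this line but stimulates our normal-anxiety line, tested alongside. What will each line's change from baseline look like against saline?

I start with what the beams register, which is movement from place to place. A calmer mouse covers less ground, but so does one sniffing or gnawing in one spot. If there were no calming at all, could amphetamine stereotypy give me the same fall?

Focused stereotypy strong enough to displace locomotion generally takes roughly 5 to 10 mg/kg or more in mice, and CD1 mice are not especially sensitive. The hyperactive line would need to be several times more sensitive for it to dominate at 2 mg/kg, and around tenfold more at 0.5 mg/kg. I would then expect the lowest dose to increase running, or higher doses to give an early burst, a trough and a rebound. Short time bins and a little video would show this, but I think it unlikely after a single dose in this range. Catalepsy is less plausible still, since it typically follows dopamine receptor blockade, and amphetamine raises extracellular dopamine.

I also wonder about habituation, because distance can fall without any drug, and a high baseline leaves more room to fall. Randomised saline groups within each line account for that, provided I compare distance per minute across the unequal recording periods.

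So, if the drug acts as you suppose, I expect opposite shifts against saline. Saline animals should stay level or drift down after a brief injection-related bump, with the hyperactive line possibly habituating little. Treated hyperactive mice should show a more negative change from baseline than their saline controls, probably clearest at 1 to 2 mg/kg. Treated normal-anxiety mice should show a more positive change than theirs, small or absent at 0.5 mg/kg and a clear rise at 2 mg/kg, peaking roughly 15 to 40 minutes after injection. That line-by-treatment interaction would reasonably be read as locomotor calming in one line and stimulation in the other.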